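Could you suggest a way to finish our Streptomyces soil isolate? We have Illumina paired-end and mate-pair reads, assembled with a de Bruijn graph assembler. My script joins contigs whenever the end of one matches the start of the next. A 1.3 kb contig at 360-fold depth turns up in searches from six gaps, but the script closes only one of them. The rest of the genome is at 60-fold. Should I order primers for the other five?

Sixfold depth marks that contig as six collapsed copies. Its tips may belong to the locus you closed, making your script reject the other five. Before ordering primers, search 1,000 bases of each flank against it with BLASTN. Accept correctly oriented local overlaps above 95% identity that extend into the gap, even with a mismatching tip. Trim that tip, keep the unique flank's sequence, and count the overlap once. Concatenation would duplicate bases and import foreign sequence. Inspect the alignments, since your assembler's overlaps may be very short, and confirm each join with mate pairs.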